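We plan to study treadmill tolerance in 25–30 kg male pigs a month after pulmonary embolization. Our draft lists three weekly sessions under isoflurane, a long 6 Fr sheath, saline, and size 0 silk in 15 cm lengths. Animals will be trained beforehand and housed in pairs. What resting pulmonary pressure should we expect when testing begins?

**Best answer:** Everything rests on one injected material, so ask where it stops and whether it stays. Obstacles that dissolve or scatter downstream leave the trunks of a network open, whereas durable ones caught early cut off whole territories.

Silk of your length forms persistent main and lobar plugs, probably by tangling. Expect a mean near 50 mmHg, although experience is limited. Judging by milder clot or bead models, you would underestimate the disease and might set dangerous workloads.

Add no clot, beads or drugs, since long silk suffices. Flush strands individually with saline, usually 15–30 a session, in the order left, right, left, sparing the right cranial lobe. Stop above 40, 45 and 50 mmHg respectively, or at once for declining output, mean systemic pressure below 60 mmHg or total occlusion.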